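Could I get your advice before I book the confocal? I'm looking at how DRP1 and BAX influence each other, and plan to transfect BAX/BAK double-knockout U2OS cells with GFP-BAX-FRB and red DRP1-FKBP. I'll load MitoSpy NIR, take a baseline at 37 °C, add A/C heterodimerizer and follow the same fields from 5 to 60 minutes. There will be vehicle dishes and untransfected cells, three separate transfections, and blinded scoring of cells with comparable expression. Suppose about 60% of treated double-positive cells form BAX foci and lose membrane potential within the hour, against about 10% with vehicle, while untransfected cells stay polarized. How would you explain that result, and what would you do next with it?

Let's start with what the drug changes: it joins BAX to DRP1 in cells with no endogenous BAX or BAK. Vehicle dishes cover overexpression and imaging stress, and polarized untransfected neighbours argue against drug toxicity or dye fading.

Could we simply be concentrating BAX on mitochondria, so that any anchor would work? That would have to account for most of a 50-point rise. BAX normally visits the outer membrane without forming pores, because it also needs a conformational change, and much of DRP1 is cytosolic. Recruitment alone therefore seems the less likely explanation, although holding BAX on a clustered partner could contribute. This limits what we can say about mechanism, but leaves the effect of the pairing intact.

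We would read the result as showing that forced proximity to DRP1 is sufficient to drive BAX assembly and depolarization, most likely through outer membrane permeabilization, without an added apoptotic stimulus. Book the confocal. Next, we would confirm cytochrome c or Smac release with caspases inhibited, and check that pore-defective BAX fails. We would then compare DRP1 with an FKBP-tagged outer membrane anchor at matched BAX recruitment, and use assembly-defective and GTPase-defective DRP1 to find out what DRP1 contributes.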